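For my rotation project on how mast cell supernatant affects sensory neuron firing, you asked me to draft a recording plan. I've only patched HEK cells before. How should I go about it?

Start with whole-cell current clamp of small DRG neurons, comparing firing before and after supernatant.

1. Spend a week or two practising on overnight cultures, using 3 to 5 MΩ pipettes and potassium gluconate internal. Bridge balance will probably be new to you.
2. Accept cells resting below −45 mV with overshooting spikes.
3. Measure resting potential, rheobase (500 ms, 10 pA steps) and spikes at twice baseline rheobase, then repeat after five minutes of supernatant and after washout.
4. Pilot a 1:10 dilution, collected in recording solution.
5. Interleave unstimulated supernatant and buffer containing the mast cell activator, with 1 µM PGE2 as a positive control.

Plan for roughly 15 cells per group from at least three animals, using a fresh coverslip each time because sensitisation lingers.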